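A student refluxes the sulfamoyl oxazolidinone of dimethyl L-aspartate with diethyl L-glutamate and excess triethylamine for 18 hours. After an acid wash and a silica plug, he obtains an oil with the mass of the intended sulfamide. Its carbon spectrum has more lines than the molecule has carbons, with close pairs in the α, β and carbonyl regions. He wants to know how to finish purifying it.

**What do the pairs most likely mean?**

They suggest two diastereomers, an outcome to anticipate after prolonged heating with base, even in an established procedure. Reversible α-deprotonation is the suspected cause, although evidence is limited. The masses are identical, and another wash or plug is unlikely to help.

**Could the second compound be more than a trace?**

Yes. Independent inversion of fractions p and q gives p(1−q) + q(1−p), so 20% at each centre would give 32%. He should integrate resolved methoxy signals, confirming the assignment by spiking with the D-glutamate analogue.

**How should he make the next batch?**

He should activate without base and couple cold. Heating the aspartate hydrochloride in acetonitrile with 3.3 equivalents of sulfuryl chloride, at 60 °C for 24 hours with a gas trap, gives the sulfamoyl chloride. After evaporation and ether extraction, he combines it with 1.1 equivalents of the glutamate salt in ice-cold dichloromethane, then adds 1.3 to 2.1 equivalents of triethylamine. He works up after 30 minutes at room temperature and measures the ratio before and after chromatography.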